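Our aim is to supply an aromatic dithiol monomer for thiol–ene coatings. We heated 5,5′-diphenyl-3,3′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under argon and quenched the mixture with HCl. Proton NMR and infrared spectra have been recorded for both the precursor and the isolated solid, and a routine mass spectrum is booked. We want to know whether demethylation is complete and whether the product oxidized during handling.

The product will be analyzed as an ordinary demethylation product. Hot thiolate can convert a bis(methylthio)biaryl into a dibenzothiophene with loss of one sulfur, but that concern applies when the sulfurs occupy the 2 and 2′ positions, beside the bond joining the rings. Ours are at 3 and 3′ and cannot form that bridge, so no special investigation of ring closure is needed.

We will assess conversion by integrating any residual SMe singlet near δ 2.5 against the aromatic signals. Incomplete reaction may also appear as a compound with inequivalent halves. Free thiol will be identified by an SH signal that exchanges with D₂O and by a weak infrared band near 2550 cm⁻¹. The routine mass should correspond to the precursor minus 28.031.

If the SH integral falls short of two protons without residual SMe, we will test for intermolecular disulfides by reducing a portion, acidifying it, and repeating the spectrum. Clean material with the full SH integral will be accepted as the dithiol and stored under argon.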